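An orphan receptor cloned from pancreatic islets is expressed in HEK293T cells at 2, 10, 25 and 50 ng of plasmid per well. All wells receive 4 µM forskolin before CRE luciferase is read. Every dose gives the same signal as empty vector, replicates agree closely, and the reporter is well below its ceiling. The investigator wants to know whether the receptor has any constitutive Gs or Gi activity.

The telling detail is that every well received the same forskolin concentration. To see why it matters, take a simplified model with a linear reporter.

Let b be background cyclase activity. Receptor dose d adds sd through Gs, while Gi divides the total by 1 + gd. Luminescence relative to matched vector is then

R = (b + sd)/[b(1 + gd)],

which rearranges to

R − 1 = d(s/b − g)/(1 + gd).

When b = s/g, R equals one at every dose, exactly as for an inactive receptor. Neither precision nor headroom distinguishes the two.

The equation suggests two remedies. First, change b by repeating the titration at zero, submaximal and high forskolin, trying 0, 5 and 50 µM and adjusting to your cells' dose-response. Stimulation that turns into suppression suggests dual coupling.

Second, remove each term at submaximal forskolin. Pertussis toxin eliminates the Gi/o contribution to g, exposing Gs as R > 1. Gαs/olf knockout eliminates s, exposing Gi as R < 1, provided enough forskolin response survives. Verify both with known constitutive receptors.

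Until then, report only no net change at 4 µM.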